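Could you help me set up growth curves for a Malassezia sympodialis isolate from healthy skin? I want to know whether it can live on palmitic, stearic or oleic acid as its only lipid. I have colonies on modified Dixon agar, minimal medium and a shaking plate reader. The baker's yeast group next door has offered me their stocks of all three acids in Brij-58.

A lipid growth curve reflects the detergent and the cells' leftover lipid as well as the acid being tested. Brij-58 suits baker's yeast synthase mutants, but starved M. furfur and M. pachydermatis do not grow in it, even with 1 mM oleic or palmitic acid. Both acids work in 1% Tergitol NP-40, which feeds neither species by itself.

Make your own stocks of 10 mM acid in 10% Tergitol NP-40 (not Nonidet P-40), warmed and filtered. The evidence covers only one strain each of those two species, so first test your isolate in both detergents, with and without palmitic acid. Keep a carrier only if growth occurs with the acid and is absent without it.

Suspend colonies in plain water and shake about 5 million cells per ml in lipid-free, detergent-free minimal medium for three days at 33°C. Confirm that your species still recovers in Dixon medium. Dilute cells and stocks tenfold into minimal medium, follow OD600 for 72 hours, and subtract each supplement's cell-free blank. Check microscopically for fatty acid aggregates.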